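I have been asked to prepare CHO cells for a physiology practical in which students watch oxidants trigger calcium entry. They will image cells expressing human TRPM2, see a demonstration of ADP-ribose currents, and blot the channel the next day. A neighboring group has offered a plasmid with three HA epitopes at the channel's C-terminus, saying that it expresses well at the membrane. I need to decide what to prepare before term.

Human TRPM2 can reach the membrane and still barely work. A C-terminal triple HA does exactly that, nearly erasing the H2O2 response and cutting ADP-ribose currents steeply. Using this plasmid unchanged would probably give the class good bands and almost flat traces.

I will insert a stop immediately after the first epitope and sequence the result, since keeping just one copy largely restores activity. Recovery may be incomplete, so I will rehearse with both stimuli in our CHO cells, alongside untagged and mock controls, and check that the band remains visible.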